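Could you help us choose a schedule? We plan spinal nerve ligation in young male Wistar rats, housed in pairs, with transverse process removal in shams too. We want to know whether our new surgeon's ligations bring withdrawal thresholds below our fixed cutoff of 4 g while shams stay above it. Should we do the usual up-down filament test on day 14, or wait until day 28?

A control that undergoes this much could have effects of its own, and those can narrow a comparison. Immunologists meet this with a supposedly inactive DNA strand that, at high doses, suppresses responses just as their receptor blocker does.

Your shams may indeed overreact to painful forces at two weeks, even with normal thresholds and weight bearing. Findings vary between labs, so anyone claiming full recovery should check graded responses well above threshold, comparing the change in curve area with that of naive rats.

To mislead you, though, that excess would have to enter your measurement. You are asking at what force withdrawal begins, and extra licking at much stronger forces cannot move a rat across your cutoff. Use the up-down test on day 14.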